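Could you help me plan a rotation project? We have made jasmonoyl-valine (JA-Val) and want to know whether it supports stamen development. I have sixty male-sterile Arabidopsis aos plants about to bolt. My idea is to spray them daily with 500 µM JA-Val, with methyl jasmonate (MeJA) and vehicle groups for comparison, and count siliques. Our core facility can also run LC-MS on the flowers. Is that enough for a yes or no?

That design cannot give you a no. Even JA-Ile, the established hormone, essentially fails to restore fertility when sprayed. Free jasmonic acid (JA) works poorly, while volatile MeJA works reliably. Polar conjugates probably miss the anthers inside closed buds, so a JA-Val failure means something only if JA-Ile rescues by the same route. Flower LC-MS cannot substitute, because flowers can contain normal amounts of JA-Ile and stay sterile.

1. Save your JA-Val and pilot the delivery. Spray at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile. House the MeJA plants separately. The evidence is limited and the barrier is inferred, so this also checks your own formulation.
2. If JA-Ile fails, as expected, change the delivery or readout. Do not count on dipping or going to 1 mM. Application inside buds and COI1–JAZ binding with several JAZ proteins are reasonable options, though unproven as fixes.
3. Once JA-Ile rescues reproducibly, apply JA-Val identically alongside all three controls.
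4. Include aos gh3.10 jar1 plants. Plain aos can turn JA released from your compound into JA-Ile, whereas the triple mutant makes none detectably. Confirm that by LC-MS, setting background with extraction blanks and untreated aos.
5. Report responding plants and siliques per plant, discounting isolated siliques that do not recur.

If MeJA fails in aos, troubleshoot the experiment. If both conjugates fail, the result is inconclusive. If JA-Ile rescues and JA-Val does not, JA-Val is less active or less well delivered. If JA-Val rescues only aos, suspect conversion to JA-Ile. If it also rescues the triple mutant, the activity is probably independent of JA-Ile, but it could belong to another metabolite, since MeJA itself can weakly rescue that background.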